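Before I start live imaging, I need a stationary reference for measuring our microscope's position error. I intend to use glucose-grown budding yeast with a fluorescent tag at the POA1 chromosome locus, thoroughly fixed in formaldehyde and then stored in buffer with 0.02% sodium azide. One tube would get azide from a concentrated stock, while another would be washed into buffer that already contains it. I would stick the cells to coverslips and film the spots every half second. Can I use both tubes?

Use both tubes, and estimate position error from the scatter of each spot around its mean position after correcting for stage drift. The way azide arrives matters in living, glucose-grown budding yeast, where direct addition of 0.02% slows POA1 about twice as much as the same dose following a sugar-free wash. Your cells will be fixed before they meet it, so they will have no living response to alter. The azide only stops microbes from growing during storage. Prepare each tube whichever way is convenient and film your reference.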